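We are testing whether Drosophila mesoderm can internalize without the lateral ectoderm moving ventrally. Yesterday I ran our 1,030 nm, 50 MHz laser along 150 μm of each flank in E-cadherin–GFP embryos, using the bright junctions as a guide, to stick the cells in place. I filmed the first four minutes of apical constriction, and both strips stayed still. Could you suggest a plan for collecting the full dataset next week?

Change your aim before collecting more. Those junctions lie below the apical surface, and focusing even 2–5 μm deep produces anchors that resist initially and later come loose. To hold through invagination, focus at the interface of the epithelium and vitelline membrane.

Your pilot ended too soon to reveal this. The flanks start shifting roughly six minutes after ventral cells have shed 20% of their apical area.

Fill the back aperture of a 1.1 NA water objective, deliver about 200 mW there, and expose for 40 ms per spot. Run both rows lengthwise at ventrolateral or mid-lateral positions, continually refocusing onto the curved interface.

Record the full course of invagination and examine kymographs across the left and right rows. With both attached, expect constriction but no internalization. If either resumes ventral travel, end the constrained analysis there, since subsequent invagination could wrongly suggest that lateral movement is unnecessary. Adjust depth first when that happens.

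This advice comes from practice, without measured failure rates, and good anchors can tear, so check every embryo.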